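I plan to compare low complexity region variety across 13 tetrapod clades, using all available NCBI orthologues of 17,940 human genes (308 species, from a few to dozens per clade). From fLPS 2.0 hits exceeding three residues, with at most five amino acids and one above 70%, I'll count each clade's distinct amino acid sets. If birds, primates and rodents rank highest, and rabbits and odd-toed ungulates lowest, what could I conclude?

The quantity being ranked is the number of distinct amino acid sets seen at least once in a clade. Adding a species can raise that number but never lower it, so it depends on how much sequence was searched as well as on the variety within each proteome.

This would matter little if a few species revealed nearly every set. However, there are over 21,000 possible unordered sets of one to five amino acids. Common ones, such as pure glutamine or alanine with glycine, will appear almost immediately, but there is a long tail of rare combinations, and a single substitution within a repeat can create another. Shared ancestry slows the accumulation without stopping it. A difference between a few species and dozens is therefore easily large enough to determine the ranking. The proposed order also follows sequencing effort: birds, primates and rodents are heavily represented, whereas rabbits and odd-toed ungulates have few genomes.

Unequal annotation adds a smaller uncertainty. Missing orthologues remove opportunities to find a set, while erroneous gene models or extra isoforms add them. Because a single occurrence counts, these errors also accumulate with sampling.

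The ranking would show only that more types were observed in the better-sampled clades. It would be expected even if every clade had the same underlying variety, so it would not support a biological difference. A useful comparison would repeatedly subsample each clade to the same number of species, using one protein per gene from a shared set of orthologues, and plot accumulation curves alongside per-species counts. Dividing the total by species number would not work, because accumulation is nonlinear. Only differences that persist at equal sampling, allowing for how long the sampled species have been diverging, would suggest greater variety in a clade.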